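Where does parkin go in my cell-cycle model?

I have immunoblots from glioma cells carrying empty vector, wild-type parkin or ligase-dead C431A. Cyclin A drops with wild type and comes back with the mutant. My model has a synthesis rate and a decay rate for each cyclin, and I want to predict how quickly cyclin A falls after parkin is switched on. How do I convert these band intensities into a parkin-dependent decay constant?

Best answer: Those blots cannot tell you which rate changes. Parkin also represses transcription, and mutating C431 can disable that too, so you could be modeling reduced synthesis as faster decay.

First fuse an N-terminal nuclear export signal to intact parkin. Confirm nuclear depletion and activity, match wild-type expression, and measure cyclin A mRNA and protein. If both recover, the evidence favors changing synthesis. If mRNA recovers but protein stays low, measure half-life before fitting extra decay. This separation has limited validation and misses nuclear degradation, so check either assignment with a chase.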